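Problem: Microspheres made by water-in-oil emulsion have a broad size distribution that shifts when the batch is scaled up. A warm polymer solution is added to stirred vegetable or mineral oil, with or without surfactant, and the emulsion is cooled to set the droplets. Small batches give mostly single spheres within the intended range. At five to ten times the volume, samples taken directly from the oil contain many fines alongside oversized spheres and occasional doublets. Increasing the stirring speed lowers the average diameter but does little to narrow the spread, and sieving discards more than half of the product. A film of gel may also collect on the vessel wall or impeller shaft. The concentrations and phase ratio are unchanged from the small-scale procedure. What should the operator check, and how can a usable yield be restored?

The likeliest cause is uneven mixing in the larger vessel. Droplets break into fines near the impeller while larger ones survive in slow regions, so extra speed shifts the average without narrowing the spread. Match the small vessel's proportions, with liquid depth about equal to its diameter and an impeller one third to one half as wide. Add baffles if it vortexes, and use equal power per volume as a starting point for speed.

Next, check for premature gelation, which the wall film suggests. Keep the oil, vessel and feed line above the gel point, typically at 45 to 50 °C for gelatin. Feed near the impeller and stir for 10 to 15 minutes after the last addition.

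Doublets point to droplets sticking during the slower cooling. Try 0.5 to 2% Span 80, match the original cooling curve using a jacket, and stir just enough to maintain suspension until set.

To distinguish these, log the oil temperature and examine quickly chilled samples from the top and bottom before cooling, then sample again afterwards. An early broad spread implicates mixing if everything stayed warm, whereas later broadening indicates coalescence.

If yield stays poor, run parallel small batches, or use membrane emulsification for a tighter distribution.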